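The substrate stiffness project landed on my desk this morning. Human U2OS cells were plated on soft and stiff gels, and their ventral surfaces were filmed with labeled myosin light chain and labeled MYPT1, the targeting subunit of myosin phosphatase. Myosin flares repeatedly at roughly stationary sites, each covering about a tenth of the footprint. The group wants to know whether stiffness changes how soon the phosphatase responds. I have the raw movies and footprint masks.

Ordinarily I would average over each footprint, but that only detects protein entering or leaving the plane. If MYPT1 gathers at a pulse from the surrounding surface, as phosphatase does in fly follicle cells, the average will hardly move. I don't know whether it does so here, so I need a small region on the pulse alongside the footprint mean.

Would shaving the mask's edges suffice? Assuming even depletion, a mask covering fraction f around a patch covering fraction p keeps p(1 − f) / [f(1 − p)] of the amplitude. With p = 0.1 and f = 0.75, I would keep only about 4%. The region really must be small.

First I'll align each cell by its centroid and average myosin across frames. Using only that image, I'll place a square inside the half-maximum contour of the strongest interior patch, away from edges and contacts. It will stay put relative to the cell, because continually reselecting bright pixels can create correlations. There is no accepted size, so I'll test a range on a few cells, take the smallest with a steady delay, and use one rule for both gels.

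Next I'll extract both colors from square and footprint, correct bleaching, and scale each trace to its mean. The first local autocorrelation peak beyond zero gives the period. The peak of corr[myosin(t), MYPT1(t + τ)] gives the delay, positive if MYPT1 comes later, and 360° × delay / period gives the phase.

Then I'll repeat this for the footprints. Pulses confined to the local trace would suggest redistribution, especially if the surroundings dim and bigger squares flatten them. Pulses at both scales would suggest net recruitment.

Before comparing gels, I'll check an inert fluorophore for contraction and focus effects, and stain endogenous MYPT1 at different pulse stages to validate the tag.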